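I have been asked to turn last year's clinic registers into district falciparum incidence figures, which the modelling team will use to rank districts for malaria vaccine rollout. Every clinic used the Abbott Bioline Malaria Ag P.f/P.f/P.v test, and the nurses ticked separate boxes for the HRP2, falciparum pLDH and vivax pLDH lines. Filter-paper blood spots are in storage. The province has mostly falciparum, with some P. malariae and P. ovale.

The ranking depends on how I count rows with only falciparum pLDH ticked. Despite its name, that line alone appears to be the usual result for malariae and ovale, so districts with more of those species could climb the ranking undeservedly. I will code these rows "malaria positive, species unresolved". They count towards all malaria, but stay out of even my draft falciparum figures until confirmed. Laboratories disagree about this cross-reaction, so I will check line patterns against four-species PCR on the stored spots. Meanwhile, the modellers get a separate sensitivity calculation including those rows.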